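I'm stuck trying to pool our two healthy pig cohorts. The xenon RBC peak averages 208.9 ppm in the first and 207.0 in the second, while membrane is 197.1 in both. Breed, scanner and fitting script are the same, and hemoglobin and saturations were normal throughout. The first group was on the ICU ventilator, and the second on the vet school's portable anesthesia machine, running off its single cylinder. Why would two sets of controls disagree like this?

The likeliest difference is inspired oxygen. A portable machine with one cylinder almost certainly delivers nearly 100% oxygen, whereas an ICU ventilator blends it with air. In pigs, unlike human blood, the RBC shift falls as oxygenation rises, and it appears to keep falling after arterial hemoglobin is saturated. Going from 40% to 100% oxygen should lower it by roughly 2 ppm, which fits your gap, and your unchanged membrane peak argues against a referencing error. The size is approximate, so compare recorded arterial oxygen pressures (PaO2) and confirm it in your pigs.

Next comes the rest of the anesthetic. The machines may also have meant propofol versus isoflurane, or different PEEP and CO2, altering pulmonary blood flow and oxygen binding. Check both sets of records, including temperature. Also overlay the raw spectra, because pig peaks overlap enough for a weaker RBC signal to bias the same script.

The quickest test is to switch two pigs from the first cohort's oxygen fraction to 100% and back on the ICU ventilator. Allow 20 minutes per step, recruit the lungs identically, and take a blood gas and duplicate spectra. A reversible 2 ppm fall with a steady membrane peak settles it. If nothing moves, compare the anesthetic regimens at matched oxygen.

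Don't pool the raw shifts yet, or the RBC-to-membrane ratios, which oxygen may raise. Compare animals with controls on the same setup, include cohort in the model, or adjust for measured PaO2 using a slope from your own pigs. Standardize future sessions on the first cohort's settings.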